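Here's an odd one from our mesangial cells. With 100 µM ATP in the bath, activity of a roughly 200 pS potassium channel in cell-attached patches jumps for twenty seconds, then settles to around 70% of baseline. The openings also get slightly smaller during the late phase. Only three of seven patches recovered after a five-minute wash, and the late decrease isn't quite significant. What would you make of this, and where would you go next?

The early burst looks like BK activation by P2Y-driven calcium release, but I wouldn't call the late dip inhibition yet. Smaller openings suggest that the cell's membrane potential has moved, taking your patch voltage with it.

Check the current direction in your existing traces. If openings are outward, smaller ones imply hyperpolarisation, which itself lowers BK activity. At 200 pS, a 1 pA drop means about 5 mV, enough to explain a 30% decrease. If they are inward, the cell has probably depolarised, which should raise activity and makes real inhibition more plausible. Measure only long openings, since filtering clips brief ones. With just three recoveries, rundown is the other main candidate.

Next I'd repeat it in a 140 mM potassium bath to hold the cells near 0 mV, interleaving vehicle recordings of equal length. Take three minutes of stable baseline, apply pH-adjusted ATP once per coverslip, and wash for ten to fifteen minutes. Fix the late analysis window and sample size beforehand, compare log NPo ratios between groups, and confirm BK with 1 µM paxilline.

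If the dip disappears or matches vehicle, it was probably voltage or drift. If it persists with unchanged amplitude, try holding calcium high with 1 µM ionomycin in a calcium-containing bath before adding ATP, checking by imaging that calcium stays steady. This should remove a calcium undershoot and may expose inhibition that ATP's calcium rise was partly hiding. Then try a PKC inhibitor. BAPTA-AM loading also tests for an undershoot, but could suppress calcium-dependent inhibitory signalling too.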